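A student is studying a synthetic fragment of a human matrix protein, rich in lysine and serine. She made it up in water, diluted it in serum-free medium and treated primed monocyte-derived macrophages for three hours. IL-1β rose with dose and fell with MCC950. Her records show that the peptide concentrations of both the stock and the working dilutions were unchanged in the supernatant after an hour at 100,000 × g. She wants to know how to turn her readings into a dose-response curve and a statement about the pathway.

Keep the water stock, plot IL-1β against the stated concentration, and read the inhibitor result in the usual way. This follows from what the cells receive.

The peptide added to a well equals the dissolved amount plus the amount in particles. The dissolved concentration is therefore the nominal concentration multiplied by one minus the particulate fraction. With a hydrophobic peptide such as candidalysin in water, that fraction can be large. Activity is then understated, and engulfed particles may activate NLRP3 themselves. That case calls for dissolving the powder in neat DMSO first, although laboratories differ on the effect and each should check its own material.

Here, ultracentrifugation would have pelleted any microparticles, yet it removed no measurable peptide. The particulate fraction is thus close to zero, and the nominal dose stands.

Subtract the vehicle signal and fit the curve. At each responsive dose, calculate fractional inhibition as 1 − (response with MCC950 ÷ response without it). With a working nigericin control and mature IL-1β confirmed by immunoblotting, substantial inhibition supports NLRP3 involvement.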